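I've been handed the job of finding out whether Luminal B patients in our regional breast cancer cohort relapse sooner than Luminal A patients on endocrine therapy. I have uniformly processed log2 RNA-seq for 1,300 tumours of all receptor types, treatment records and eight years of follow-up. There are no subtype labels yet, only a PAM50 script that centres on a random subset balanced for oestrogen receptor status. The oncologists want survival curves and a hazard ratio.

My hazard ratio depends on who lands in each group, so the labels come first. Plenty of luminal tumours resemble both centroids about equally. With this script, something like 5% of all calls would change with the seed, moving patients and their relapses between curves. A big subset won't cure that.

I'll run it once just to get working labels. Then I'll find each gene's mean within each subtype, add those means and divide by the number of subtypes, ignoring Normal-like if there are few. I must use all 1,300 tumours before selecting the endocrine-treated patients, because the reference needs the Basal-like and HER2-enriched groups too. I'll subtract it from the untouched log2 data and call subtypes again.

Ten different starts should then differ pairwise by only about 1%. I'll check that, mark the remaining switchers and close calls, and fit the survival model to each run's labels to see how far the estimate moves.

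I shouldn't promise better separated curves, since the evidence for improved prognosis is thin.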